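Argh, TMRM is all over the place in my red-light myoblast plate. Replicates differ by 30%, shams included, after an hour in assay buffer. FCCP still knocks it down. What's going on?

My first suspect is uneven dye equilibration, especially if your assay buffer contains no TMRM. The dye redistributes continuously, so after washing it leaks out, and small differences in residual volume and timing become large differences in signal. Since the shams scatter too, the red light is unlikely to be responsible. FCCP shows that the signal depends on membrane potential, but a collapse that large will show through plenty of noise.

1. The dye may not be at equilibrium. Load with about 20 nM TMRM for 30 to 45 minutes at 37 °C, then keep that concentration present throughout treatment and reading. Use one master mix and equal volumes, as TMRM sticks to plastic. Much higher concentrations can self-quench and confuse the readout.

2. Cell number may vary. Myoblasts seed unevenly and can lift during washes. Inspect the brightest and dimmest wells, pipette gently, and normalize to a Hoechst count taken afterward. Aim for about 70% confluence, before they start differentiating.

3. The hour in buffer may be stressing them. Check that it contains calcium, magnesium and fuel, such as 5.5 mM glucose and 1 mM pyruvate. Use 10 to 20 mM HEPES in air, because bicarbonate buffer drifts alkaline outside the incubator.

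4. The plate may have temperature or evaporation gradients. Fill the outer wells with buffer only, prewarm the reader and intersperse shams with treated wells, shielded from stray light.

Start by mapping your existing values onto the plate layout. A trend in pipetting order suggests timing, an outer ring suggests edge effects, and signal that tracks cell coverage suggests seeding. Then run a sham-only plate, with and without maintained TMRM, in both your buffer and phenol red-free medium. Read at 0, 30 and 60 minutes, and subtract each well's final FCCP value. Scatter of around 10% is a reasonable target.

If you're using a plate reader and it stays noisy, switch to multipoint bottom reading or per-cell imaging at low illumination.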